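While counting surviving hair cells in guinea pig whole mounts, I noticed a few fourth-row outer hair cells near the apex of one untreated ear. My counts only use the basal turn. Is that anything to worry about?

No, that's normal variation. Occasional extra outer hair cells, including short stretches of a fourth row, are well recognised in untreated guinea pigs, especially towards the apex, where the rows are less orderly. They don't indicate damage or regeneration, and they won't affect your basal counts.

Keep the ear in the study, make a brief note, and carry on. If you ever meet extra cells within a counting region, tally them separately so they don't mask losses from the usual three rows.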